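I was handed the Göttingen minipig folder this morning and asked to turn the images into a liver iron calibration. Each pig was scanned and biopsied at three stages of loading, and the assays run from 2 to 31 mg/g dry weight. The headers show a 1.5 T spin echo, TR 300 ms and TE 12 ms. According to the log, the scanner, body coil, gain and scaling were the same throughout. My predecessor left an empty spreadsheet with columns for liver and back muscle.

I should regress ln(biopsy iron) on mean liver signal by itself. The spreadsheet tempts me to divide by muscle, but what would that correct? Nobody changed the scaling, so I would mainly be importing the muscle's fluctuations. Short TR with iron under about 34 mg/g is where I most expect that to hurt. Muscle's long T1 might explain it, though that idea is untested.

First I'll confirm that the export didn't rescale individual images, since my choice depends on comparable units.

Then I'll put a box of about 10 × 10 mm in homogeneous liver on a central slice, away from vessels and artifacts, and call its mean S. I'll fill in the muscle column from an equal paraspinal box on that slice so I can test my decision.

My equation is ln(iron) = a + b × S, with only iron logged. I expect a negative b, and predictions will be exp(a + b × S). Passing–Bablok will do for a first look. Three visits from one pig aren't independent, so the final fit needs a mixed model with pig as a random effect and residual variance that varies with signal.

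Next I'll repeat the fit with liver/muscle and compare residual scatter across our range. Rank correlation won't settle this, because two measures can order the pigs identically and still differ in precision. The ratio has to lower the error to be kept.

After that I'll hold out all three visits of each pig in turn and plot the percentage differences from biopsy. The case for liver alone comes from limited in-sample evidence, so I won't promise any particular improvement beforehand.

Finally, I'll arrange regular phantom scans and label the equation as valid for this setup only. Different gain, coil, scaling or scanner would call for a reference or relaxometry, and fibrotic livers would need their own validation.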